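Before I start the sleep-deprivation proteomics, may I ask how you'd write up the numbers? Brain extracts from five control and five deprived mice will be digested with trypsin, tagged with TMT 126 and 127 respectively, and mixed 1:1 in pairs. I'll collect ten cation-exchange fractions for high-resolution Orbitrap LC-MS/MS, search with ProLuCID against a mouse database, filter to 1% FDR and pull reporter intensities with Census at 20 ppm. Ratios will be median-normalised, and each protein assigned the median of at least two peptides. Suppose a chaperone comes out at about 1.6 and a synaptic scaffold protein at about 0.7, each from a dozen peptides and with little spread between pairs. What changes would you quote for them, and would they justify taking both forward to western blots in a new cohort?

At face value, the chaperone is up about 60% and the scaffold is down about 30%. A dozen peptides each and close agreement across five pairs make both convincing.

What could undo that? I wonder about always putting the deprived samples in 127, but a general labelling or loading bias is removed by median normalisation, and wouldn't send two proteins in opposite directions. Then there's co-isolation, where background peptides contribute reporter ions to the same MS/MS spectrum. Your fractionation reduces that without eliminating it. Most of the background is unchanged, though, so it pulls ratios towards 1. If roughly a fifth of the control signal were background, the true values would be about 1.75 and 0.63. That would only strengthen the case for following them up.

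So the reading holds. I'd quote measured TMT ratios of 1.6 and 0.7, with confidence intervals across the five pairs, and note that they may understate the changes. Yes, take both to westerns in a new cohort, sizing it for the smaller scaffold change.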